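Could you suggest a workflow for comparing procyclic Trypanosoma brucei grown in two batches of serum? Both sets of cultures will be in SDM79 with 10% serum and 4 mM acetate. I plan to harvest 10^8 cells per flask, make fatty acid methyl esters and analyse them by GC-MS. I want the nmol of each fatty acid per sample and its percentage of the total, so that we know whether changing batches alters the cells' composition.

GC-MS suits this job. It can mislead in these cells when it is used to follow 13C-acetate, because fatty acids show no clear enrichment even though 14C-acetate reveals incorporation. You are measuring how much of each fatty acid is present, which does not depend on detecting new label.

Grow replicate flasks in each serum batch and harvest them at similar densities. Count the cells and wash them well, so that lipids from the medium do not carry over. Add a known amount of an internal standard that is absent from your samples, then extract the lipids. Transesterify in methanol and sulfuric acid (40:1) at 80°C for an hour, cool, add water and recover the esters in hexane.

Identify peaks against authentic standards, and convert each peak's area ratio to the internal standard into nmol using calibration curves. Normalise to cell number, and divide each amount by the total to obtain mole percentages. These figures cover both made and scavenged fatty acids, which is what composition requires. Go ahead with GC-MS alone and compare the batches.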